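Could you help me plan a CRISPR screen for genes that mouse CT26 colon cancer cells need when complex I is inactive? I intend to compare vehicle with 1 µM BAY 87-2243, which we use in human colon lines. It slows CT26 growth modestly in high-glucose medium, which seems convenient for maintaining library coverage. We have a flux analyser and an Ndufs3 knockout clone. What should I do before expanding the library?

The dose needed to block complex I can differ greatly between cell models, by around twentyfold for this compound, and growth slows well before blockade is complete. Your screen could therefore select for genes that matter in cells that are still respiring. Establish the dose first.

1. Titrate CT26 from below 1 µM to at least 20 µM. Include EVP 4593 in a series around 100–200 nM as an alternative, since it appears to vary less. These ranges rest on few lines, and species is not a proven explanation, so trust your own curves.

2. Record basal oxygen consumption, then add inhibitor, oligomycin, FCCP, and rotenone with antimycin A. Optimise FCCP separately beforehand.

3. Calculate residual maximal respiration as (treated FCCP rate − treated rotenone/antimycin rate) / (vehicle FCCP rate − vehicle rotenone/antimycin rate). Take the lowest dose that brings it close to zero. This is the decision that matters most. Basal respiration can disappear at doses that leave maximal respiration partly intact.

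4. Check that you can deliver that dose. Reaching 20 µM at 0.1% DMSO takes a fully dissolved 20 mM stock.

5. Treat parental and knockout cells for 72 hours, with pyruvate and uridine so the knockout can grow. For each, calculate percentage inhibition as 100 × (1 − treated fold growth / vehicle fold growth). A high dose that spares the knockout is acceptable. Any dose that inhibits it risks filling your screen with off-target hits, so switch compounds if that happens.

6. In permeabilised cells, confirm that ATP synthesis from pyruvate and malate collapses while synthesis from succinate persists.

In high glucose with pyruvate and uridine, expect slower growth with little apoptosis. Extensive caspase activation in that medium suggests off-target activity. Once the dose passes these checks, use the growth rate at that dose to plan passages and library coverage.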